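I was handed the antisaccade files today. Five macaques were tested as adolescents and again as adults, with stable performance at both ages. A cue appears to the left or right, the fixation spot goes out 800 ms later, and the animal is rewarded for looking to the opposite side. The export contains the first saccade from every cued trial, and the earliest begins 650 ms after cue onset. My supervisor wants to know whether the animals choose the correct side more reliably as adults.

A hasty percent correct could mistake a change in response timing for better rule following, so I should check the timing first. That problem arises when some saccades start soon enough for the cue to capture gaze. This happens around 100 ms after the cue in macaque gap tasks, and often at 160–250 ms in non-urgent human tasks. An average then mixes capture, lapses and willingness to wait.

My earliest saccade starts at 650 ms, however, and no early responses were filtered out. Everything here falls well beyond the expected recovery from capture. Percent correct therefore answers my supervisor's question.

I will count saccades within 45° of the goal as correct and those within 45° of the cue as errors, listing other directions separately. Then I will compute correct / (correct + errors) and report each monkey's change with a bootstrap interval. Timing results are mixed across labs, so I will quickly confirm that earlier and later responses are similarly accurate. My conclusion will concern how reliably the animals follow the rule.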